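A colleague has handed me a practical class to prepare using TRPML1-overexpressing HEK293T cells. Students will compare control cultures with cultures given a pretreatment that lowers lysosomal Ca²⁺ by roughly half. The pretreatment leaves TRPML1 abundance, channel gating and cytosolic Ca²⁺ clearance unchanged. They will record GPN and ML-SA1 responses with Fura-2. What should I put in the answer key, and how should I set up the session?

My first thought is that both responses should shrink. Before writing that down, I recall when it fails. Cells overexpressing TRPML1 that spend an hour in 10 μM CCCP give a smaller GPN response and a larger ML-SA1 peak, probably because oxidation makes the channels easier to open.

For the agonist peak to rise as the supply falls, something has to offset the loss. There would have to be more channels, altered gating or weaker removal of Ca²⁺ from the cytosol. Our pretreatment changes none of these. The same channels will open in the same way onto a smaller store, and the released Ca²⁺ will be cleared as usual. My first thought stands.

The session can follow the ordinary routine.

1. I will plate sister coverslips and assign them to control or pretreatment, with enough for each probe to have its own.
2. I will load them all with Fura-2 under the same conditions.
3. Students will image in Ca²⁺-free solution containing 1 mM EGTA, so that entry from the bath does not contribute.
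4. After recording a baseline, they will add either GPN or ML-SA1. Each coverslip gets one addition, because that addition uses up stored Ca²⁺.
5. They will subtract the baseline from the peak and compare pretreated cells with controls given the same probe.

I will choose doses beforehand that produce clear, unsaturated control signals, so that the class can see a decrease easily. I will mark the direction of the change, since a peak need not scale exactly with the amount stored.

The answer key will say that both responses fall because the lysosomes have less Ca²⁺ to release. I will prepare the coverslips and run the class as planned.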